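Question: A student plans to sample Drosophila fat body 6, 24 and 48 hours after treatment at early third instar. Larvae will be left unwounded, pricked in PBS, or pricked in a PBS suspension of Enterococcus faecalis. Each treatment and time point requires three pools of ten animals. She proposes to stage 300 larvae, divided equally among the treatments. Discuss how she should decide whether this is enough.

Model answer: The design needs 270 usable animals, so it allows only a tenth to be lost. Yet two treatments perforate a body wall that holds back pressure. Wherever that happens, organs may escape, and the number treated becomes a poor guide to the number left intact.

These larvae regularly extrude gut and fat body in PBS, and the suspension carries the same risk. Both wounded groups are therefore liable to run short, and filling their pools with damaged survivors would confound treatment with organ injury.

She should change the method before fixing the number, by puncturing under mineral oil. Larvae for infection are first dipped in bacteria at an OD600 of 10. All groups go into 50 µL pools of oil, where any wounds are made, and stay in oil on ice for ten minutes before returning to food. Oil's benefit is neither explained nor quantified, so she needs a pilot to find the fraction that remain alive, unextruded and marked by a melanized clot. Thirty divided by that fraction gives the minimum to wound for each treatment and time point.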